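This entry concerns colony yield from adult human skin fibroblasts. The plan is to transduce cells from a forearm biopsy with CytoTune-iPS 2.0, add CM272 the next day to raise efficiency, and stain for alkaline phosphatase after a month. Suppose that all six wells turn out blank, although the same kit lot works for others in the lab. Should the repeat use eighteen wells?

Remove CM272 from the protocol before you repeat it. CytoTune is a Sendai vector system, and adding this drug after transduction abolishes iPSC colonies from human fibroblasts. Eighteen treated wells will be as empty as six.

The drug is an easy suspect to overlook because it roughly triples colony yield with inducible lentivirus and also helps with episomal plasmids. It switches on type I interferon response genes, and the likely explanation is that this response suppresses the RNA replication that Sendai requires. It may instead kill or arrest cells already stressed by transduction. Both explanations lead to the same fix.

If you want to retain CM272, replace the vector. For lines free of integration, transfect episomal plasmids and then add the drug. Where integration is acceptable, use doxycycline-inducible lentivirus and give the transduced cells 200 nM for the 48 hours before induction. That lentiviral schedule also serves as a starting point to adjust for plasmids.

Otherwise, thaw fresh fibroblasts and repeat the six Sendai wells in ordinary medium.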